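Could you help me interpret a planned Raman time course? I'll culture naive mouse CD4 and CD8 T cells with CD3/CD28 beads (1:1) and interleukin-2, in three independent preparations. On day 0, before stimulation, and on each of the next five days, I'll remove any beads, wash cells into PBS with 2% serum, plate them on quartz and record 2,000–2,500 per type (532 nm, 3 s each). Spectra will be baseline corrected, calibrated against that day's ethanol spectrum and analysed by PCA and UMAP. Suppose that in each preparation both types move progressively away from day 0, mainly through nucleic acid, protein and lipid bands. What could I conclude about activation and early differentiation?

You could conclude that Raman spectroscopy follows a reproducible, progressive change in the composition of both CD4 and CD8 cells as they activate and move towards an early effector state. The spectra alone would not tell you where activation ends and differentiation begins, or which fate the cells are adopting.

The bands fit the biology. A naive T cell is small, with a compact nucleus and little cytoplasm. Within a day or two of CD3/CD28 stimulation it grows severalfold in volume, builds ribosomes, protein and membranes, and starts dividing. This substantially changes the proportions of nucleic acid, protein and lipid in the laser focus. Read the bands as local composition, since a DNA signal can weaken as the cell enlarges and its chromatin loosens.

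Because each time point is recorded on a different day, it is natural to wonder about instrument drift. To explain your result, however, drift would have to mimic a coordinated change in cellular bands and follow the same course in all three preparations. Daily ethanol calibration corrects wavenumber shifts, baseline correction removes broad background changes, and what remains should be small beside the transformation of a resting lymphocyte into a blast. Removing the beads and using the same buffer also keeps the measurement conditions comparable with day 0.

Use the PCA scores and loadings, together with difference spectra, to describe the size and chemical basis of the change, and use UMAP for display, since its distances are not quantitative. Summarise each day by preparation, giving three biological replicates, while the thousands of cells show how uniform the response is. If you later want to assign parts of the trajectory to named stages, staining parallel samples for CD69, CD25, CD44 and CD62L would provide that link.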